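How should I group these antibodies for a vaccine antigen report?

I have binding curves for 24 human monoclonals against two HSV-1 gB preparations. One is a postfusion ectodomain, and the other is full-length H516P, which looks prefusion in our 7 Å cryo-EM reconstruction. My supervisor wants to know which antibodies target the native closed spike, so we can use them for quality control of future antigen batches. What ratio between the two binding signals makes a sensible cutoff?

No cutoff will answer that, because your panel lacks closed gB. H516P holds the trimer in an open, primed conformation that passes for prefusion at modest resolution. The proline disfavors a straight central helix, and closure requires one just as postfusion does. You could miss antibodies that need the sealed apex, while approving reagents that pass a completely open batch.

Add two full-length antigens, both expressed in human suspension cells and extracted using DDM/CHS at pH 8. The first is plain wild type, which should be around 80% closed. The second is S392C/A527C without any proline, which locks the population shut. Do not swap in Q532C, as that position fits the opened geometry. Verify both preparations by 3D subclassification, looking for unkinked helices and an intact apex.

Then repeat the binding. Candidates for your assay should recognize both new antigens, but neither H516P nor postfusion protein. Those that also bind H516P probably see shared epitopes. Those that bind only wild type may contact the loop that the disulfide distorts.

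In your report, note that neither closed nor primed gB is known to be the better immunogen.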